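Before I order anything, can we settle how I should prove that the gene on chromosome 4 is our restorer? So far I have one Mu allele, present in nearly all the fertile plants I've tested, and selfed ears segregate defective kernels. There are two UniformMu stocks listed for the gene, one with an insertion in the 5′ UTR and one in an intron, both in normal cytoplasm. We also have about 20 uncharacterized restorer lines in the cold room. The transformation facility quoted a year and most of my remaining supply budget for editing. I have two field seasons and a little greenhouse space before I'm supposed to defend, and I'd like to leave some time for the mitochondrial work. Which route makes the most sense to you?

I'd order both UniformMu stocks, screen your 20 restorer lines, and skip editing. An independent allele that also restores is the proof you need. UTR and intron insertions can be weak, so the cold room may be your best source.

Start now with seedling PCR on those lines, using Mu and gene primers, and sequence the junctions to establish independence. Also retest the fertile plants lacking your insertion. Assuming CMS-S, a few true noncarriers needn't mean you have the wrong gene, because mutations at many loci restore pollen and every cross through the male selects for new ones. How often this happens is uncertain, so keep seed from the exceptions to test.

In the first season, or sooner in the greenhouse, genotype the UniformMu plants and cross carriers onto your sterile line, with noncarrier siblings as controls for background restorers. Also cross heterozygotes, and the promising cold room lines, with your original allele. Defective kernels on those ears give you an allelism result that season, although this only ties the gene to the seed phenotype. Cross the fertile noncarriers, or their restored progeny, with your allele too. Normal kernels indicate a different restorer, whereas about half defective kernels means an allelic one and counts against your candidate.

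In the next generation, score restoration. Carriers should have about half filled pollen and noncarrier siblings should be sterile. Cross the carriers onto sterile testers, where nearly all progeny should inherit the insertion. Check transcripts by RT-PCR before interpreting a negative, since Mu can be spliced out or suppressed.

Run the mitochondrial work on your existing allele in parallel. If no second allele works, tight cosegregation plus reduced transcript makes a defensible candidate, and editing can follow for the paper.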